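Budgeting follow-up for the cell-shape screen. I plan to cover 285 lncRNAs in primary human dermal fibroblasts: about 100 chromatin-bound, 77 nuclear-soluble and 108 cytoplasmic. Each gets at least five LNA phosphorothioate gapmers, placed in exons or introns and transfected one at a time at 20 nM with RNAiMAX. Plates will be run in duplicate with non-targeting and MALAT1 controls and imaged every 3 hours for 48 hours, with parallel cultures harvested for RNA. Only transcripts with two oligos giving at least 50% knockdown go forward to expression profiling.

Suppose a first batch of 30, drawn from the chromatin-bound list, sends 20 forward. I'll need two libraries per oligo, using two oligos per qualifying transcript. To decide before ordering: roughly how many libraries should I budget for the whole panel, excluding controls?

Let's start with what we are extrapolating. Twenty out of 30 is two thirds, but all 30 were chromatin-bound, so we need to ask whether that rate carries over to the other compartments.

Gapmers were developed largely against ordinary messenger RNAs and their precursors. They rely on an accessible stretch of sequence, on the RNA meeting RNase H1, and on enough time for existing copies to disappear. Do our cytoplasmic lncRNAs meet those conditions? RNase H1 is enriched in the nucleus, so we might worry that the first batch flatters us. However, every one of these transcripts is made in the nucleus, where it can be cut before export, and RNase H1 also acts in the cytoplasm. Messenger RNAs are themselves mostly cytoplasmic, and gapmers deplete them routinely. The nuclear-soluble group is just as well placed.

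What about the intronic oligos? They can only hit unspliced RNA, but cutting that stops the supply of mature transcript, and the existing pool then decays. With harvest at around 48 hours, a transcript would need a half-life of roughly a day or more for this to put 50% knockdown at serious risk. Most lncRNAs turn over within hours, and we only need two successes from at least five designs. We may lose a few unusually stable targets, but probably not a whole class.

Now we can size the effect. The cytoplasmic pass rate would have to halve to remove about 144 libraries, or a fifth of the total, and the mechanism gives us little reason to expect that. Even such a drop would be comparable to the uncertainty from having tested only 30 transcripts.

So we carry two thirds across the panel. That gives about 190 qualifying transcripts, each with two oligos and two libraries per oligo, and we should budget roughly 760 libraries, excluding controls.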